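# Labeling Merkel cells for calcium imaging in mouse oral epithelium

Atoh1-CreERT2 is a natural driver for imaging Merkel cell responses to touch. In adult mouse hard palate and gingiva, however, Atoh1-CreERT2;Rosa26-GCaMP6f labels mostly other cells. One to two weeks after a single 100 mg/kg tamoxifen injection, expect only about a tenth of the labeled area to stain for the mature Merkel cell marker keratin 8 (K8), and only about a third of Merkel cells to be labeled.

In dispase-peeled epithelium, irregular labeled patches that lack Merkel cell morphology often respond to compression, so a signal in a labeled region does not establish a Merkel cell response. Non-Merkel epithelial cells give wave-like calcium responses, and their Fura-2 signals are two to three times larger than those of Merkel cells. They need no relay from Merkel cells and still respond in K14-Cre Atoh1 knockouts, which lack Merkel cells. These responders are likely keratinocytes, though their identity isn't established.

The K8-negative label may mark squamous descendants of Atoh1-expressing progenitors, but this isn't proven, and leaky recombination in this cross could also explain it.

Use VGLUT3-Cre with Rosa26-GCaMP6f instead. In palate, nearly all labeled cells are K8-positive, and about nine in ten Merkel cells are labeled. In gingiva, count only clustered cells, which are also nearly all K8-positive. Roughly three quarters of scattered labeled gingival cells are K8-negative. Scattered cells respond to compression at similar thresholds, so responsiveness cannot identify a Merkel cell.

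For analysis, it works to outline single cell bodies about 9–12 µm wide and exclude cells whose signal never recovers. Don't assume that this rescues Atoh1-CreERT2 recordings.

VGLUT3-Cre is also the place to start in similar oral preparations, though it labels Merkel cell afferents too. Don't assume that other Atoh1 alleles, other reporters, lower tamoxifen doses or shorter waits avoid the problem, or that the compression responses carry over to palatal rugae, undigested tissue or live animals. Atoh1-CreERT2 is reported to be selective in skin. K8-negative label appears there too, though this is less certain.

Check your own cross by staining whole mounts from each region for GFP and K8, including an uninjected littermate if the driver is inducible. Measure the fraction of labeled cells that are K8-positive, scoring clustered and scattered gingival cells separately and using area where cell boundaries are unclear. About 90% is a reasonable pass mark for each population.

Attribute a response to Merkel cells only when the responding cell is confirmed as K8-positive or belongs to a labeled population that passes this check.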